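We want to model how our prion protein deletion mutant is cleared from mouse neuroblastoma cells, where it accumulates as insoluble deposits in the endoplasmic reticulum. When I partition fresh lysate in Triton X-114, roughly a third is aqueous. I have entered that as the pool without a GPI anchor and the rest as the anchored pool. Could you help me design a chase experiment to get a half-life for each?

The usual approach equates aqueous protein with unanchored protein, but aggregates can remain aqueous with their anchors intact, probably because the lipid is buried. Your two half-lives might therefore describe different aggregation states. Establish whether an unanchored pool exists before chasing it.

Most importantly, denature before separating anything. Combine 120 µL of lysate in 2% Triton X-114 with 120 µL of 6 M guanidine hydrochloride for 45 minutes at room temperature. Add 150 µL of 2% and 1,000 µL of 0.1% detergent in PBS, warm to 37°C, and spin unchilled.

The mixture still contains about 0.5 M guanidine, enough to prevent anchor cleavage by the phospholipase PIPLC. Remove the upper phase thoroughly and redissolve the lower 50 µL in 550 µL of cold 0.1% detergent. Incubate duplicates with and without 8 U PIPLC for 2.5 hours at room temperature, then repartition.

If denaturation empties the aqueous pool and PIPLC depletes the detergent band, your unanchored compartment is unsupported. This assay is qualitative and narrowly tested, so verify cleavage of an endogenous anchored protein and avoid fitting pool sizes from it.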